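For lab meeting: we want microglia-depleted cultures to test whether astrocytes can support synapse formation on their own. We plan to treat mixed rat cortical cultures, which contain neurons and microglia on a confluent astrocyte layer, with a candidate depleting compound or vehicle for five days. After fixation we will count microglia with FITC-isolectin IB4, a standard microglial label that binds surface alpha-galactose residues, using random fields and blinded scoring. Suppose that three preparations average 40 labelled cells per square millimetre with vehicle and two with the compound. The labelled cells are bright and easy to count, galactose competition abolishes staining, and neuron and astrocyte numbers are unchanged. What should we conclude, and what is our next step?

Going from forty to two looks like 95% depletion, but think about what a cell must do to be counted. It has to be present, display the right sugar and be reachable by the lectin. We want the compound to have changed the first of these. Could five days of treatment have changed either of the others?

Some explanations fall away quickly. Random fields and blinding make biased scoring unlikely, and three preparations argue against a fluke. Stable neuron and astrocyte numbers argue against general toxicity. Galactose competition shows that the staining is sugar-specific, although it says nothing about cells that failed to stain.

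Loss of the sugar is still possible, because limited experimental evidence suggests that IB4 binding varies with microglial state. The bright survivors argue against uniform dimming, but they could be a subset that didn't respond.

Access worries me more. Going by a small body of experimental observations, microglia live both on top of a confluent astrocyte sheet and within or beneath it. A lectin is a large protein, and the plan mentions no permeabilization, so it may mainly label the exposed cells. If the compound removes those while sparing the buried ones, or drives cells underneath, we would get exactly these counts, and every visible cell would still be bright. Even the vehicle count could be an underestimate. I can't say that this has happened, but none of our controls excludes it, and hidden microglia could still release factors that affect synapses. We would then credit astrocytes with their work.

So I'm confident that accessible IB4-positive cells fell by about 95%, and real depletion is quite plausible, but we can't yet call the cultures microglia-depleted. Before the synapse experiment, let's permeabilize treated and vehicle sister cultures, stain for the intracellular marker Iba1, and count labelled cells with nuclei in confocal stacks reaching down to the coverslip. If that count collapses too, we go ahead and report the residual density. If a substantial population remains, this treatment cannot test whether astrocytes manage on their own.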